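When a phage kills weakly in LB, select mutants in another medium

Some LUZ24-like phages multiply on *Pseudomonas aeruginosa* PAO1 in LB (Lennox) but kill too weakly to select resistant mutants. In acetate minimal medium, they clear the same strain and select mutants lacking their receptor, the polysaccharide Psl. Staying with LB can therefore cost you the mutants needed to identify a receptor. Results differ between labs, so check this in your own system.

Exponentially growing cells carry much less surface Psl in LB, which may explain the weak killing. However, an O-antigen-deficient *wzy* mutant is killed in LB without extra Psl. Altered O-antigen shielding or slower growth could instead explain clearing in minimal medium, so choose your medium by killing rather than by Psl level.

If such a phage kills weakly in LB, select in MOPS minimal medium with 20 mM acetate, calcium chloride and ferrous chloride.

Grow the parent in this medium to OD600 0.5. In a 96-well plate, mix about 10⁵ cells with 10⁸ PFU per 200 µL well. Seal and shake at 37°C for 36–48 hours.

Streak survivors from independent wells three times, confirm resistance, and sequence them alongside the parent. Confirm receptor candidates by adsorption and complementation, because not every resistant mutant has lost the receptor. Keeping the same medium throughout is workable, though not shown to be better than switching. Expect turbid plaques on the parent.

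To check your system, follow OD600 hourly for 24 hours at 37°C in both media, in triplicate. Start at 10⁵ CFU/mL, with and without one phage per cell. Look for infected cultures that stay clear or lyse while phage-free controls grow, even if they regrow later. Select in whichever medium does this, starting with LB if both do. If neither does, try other conditions. This shows whether the medium changes killing, but not why, or whether survivors are receptor mutants.

Sputum medium and static, paraffin-covered LB with 100 mM potassium nitrate also improve lysis, although cultures regrow overnight. Their value for selecting mutants isn't established.

The effect is known for two closely related phages in one PAO1 background and isn't established more widely. Some O-antigen-targeting phages readily select receptor mutants in LB and can kill less well in minimal medium. LUZ24-like phages form clear plaques on the *wzy* mutant in LB, but selecting there can yield only mutants with intact Psl genes.

Keep LB if the phage clears your parent strain there and yields confirmed receptor mutants. Otherwise, select in minimal medium if the phage clears the strain in it.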